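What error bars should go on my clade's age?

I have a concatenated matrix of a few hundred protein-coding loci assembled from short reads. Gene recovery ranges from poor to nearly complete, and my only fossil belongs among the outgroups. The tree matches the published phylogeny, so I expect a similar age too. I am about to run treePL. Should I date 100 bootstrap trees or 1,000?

Spend the computing time on dating several differently processed matrices, and report their spread. Even 1,000 replicates all share one set of alignment and filtering decisions.

Your age is approximately the calibration age multiplied by the ratio of crown depth to calibrated node depth. Handling outgroups or patchy samples differently can change that ratio while leaving the branching order alone. Matching the published tree therefore gives no assurance of matching its date.

Reproduce the published pipeline, and use at least two aligners, including a codon-aware one. Filter each alignment at three levels, say 15%, 50% and 80% of genes per sample, protecting the taxa that define those two nodes. Give every matrix fresh branch lengths, its own smoothing cross-validation and its own dated bootstraps, under the same calibration. If intervals fail to overlap, inspect the outgroup alignments and repeat on shared taxa.

Choose a preferred age by data quality, but lead with the sensitivity range. Shifts of tens of percent are possible. How common they are is poorly known, and these runs will tell you about your clade.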